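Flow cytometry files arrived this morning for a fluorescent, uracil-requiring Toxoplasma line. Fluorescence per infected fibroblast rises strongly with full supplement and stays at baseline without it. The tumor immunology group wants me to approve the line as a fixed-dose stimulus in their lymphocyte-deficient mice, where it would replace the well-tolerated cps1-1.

Two extremes cannot tell me whether traces of host uracil would sustain this line. Related auxotrophs can differ about thirtyfold in what they need, and slow growth can kill immunodeficient mice without reversion.

I will run washed parasites beside cps1-1 at zero and twofold steps spanning 0.25–512 µM, reading both with one parasite antibody at 32 hours. If signal rises at low micromolar uracil, or far below the cps1-1 threshold, we keep cps1-1. Culture cannot prove safety, so approval also requires a four-week mouse pilot with humane endpoints and counts through day 12.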